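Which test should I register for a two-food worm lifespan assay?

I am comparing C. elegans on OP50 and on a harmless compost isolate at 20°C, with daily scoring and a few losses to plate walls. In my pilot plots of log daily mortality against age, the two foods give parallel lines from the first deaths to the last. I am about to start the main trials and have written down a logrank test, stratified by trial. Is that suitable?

The sensitivity of a survival test depends on the ages at which death rates differ. Logrank does best when their ratio is constant. It can miss a diet that spares young adults but leaves older ones dying as fast as controls or faster, as often happens among E. coli foods at 25°C. For that pattern, you would prespecify a generalized Wilcoxon test.

Your parallel lines settle the choice. A constant gap on a log scale means a constant mortality ratio, so late deaths add to the evidence. Giving them less weight would cost you power.

Register logrank as planned, run both foods together in each trial, and censor the wall losses. In R, use `survdiff(Surv(day, dead) ~ food + strata(trial), data = assay, rho = 0)`.

Give readers the Kaplan-Meier mean lifespan difference, its confidence interval, and the ages at 75% mortality. Redraw the mortality plot for the main trials. If it stays parallel, a hazard ratio is also a fair summary.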